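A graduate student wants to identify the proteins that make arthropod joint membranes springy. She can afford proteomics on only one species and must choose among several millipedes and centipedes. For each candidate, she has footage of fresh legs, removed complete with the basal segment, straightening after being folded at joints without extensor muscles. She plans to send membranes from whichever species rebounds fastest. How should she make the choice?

Restoring torque is the sum of elastic torque and pressure torque. A narrow basal segment can trap hemolymph, so folding even a detached leg can generate pressure. The fastest leg might therefore have almost no membrane spring.

Venting eliminates the pressure term, leaving elasticity. She should remove the basal segment, retest, and then test one joint between open half-segments. She should choose a species whose isolated joint still extends quickly but stops once its ventral membrane alone is cut. This screen has limited, qualitative support, and torque measurements at controlled pressures would confirm it.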